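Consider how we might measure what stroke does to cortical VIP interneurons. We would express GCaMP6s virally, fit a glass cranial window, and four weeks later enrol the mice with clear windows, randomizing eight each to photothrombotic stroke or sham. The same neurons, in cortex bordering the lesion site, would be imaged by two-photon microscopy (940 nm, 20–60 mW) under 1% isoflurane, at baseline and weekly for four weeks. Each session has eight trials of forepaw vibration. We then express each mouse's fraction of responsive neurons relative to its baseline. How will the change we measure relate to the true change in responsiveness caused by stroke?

My first concern is that repeated imaging could make responses harder to detect. Windows can cloud, GCaMP expression can drift, and illumination can damage cells, all of which could push weak responses below threshold. However, the windows have had four weeks to settle, clarity is judged before randomization, and weekly imaging at 20–60 mW and 940 nm is a moderate exposure. Shams also undergo the same ageing and illumination. If they fell to 90% of baseline and stroke mice to 50%, I would still recover the stroke effect, at about 56% of the expected responsiveness.

To mislead me, deterioration would have to be specific to stroke. Oedema and scattering near the lesion could do some of that, particularly in the first week. But VIP neurons are concentrated in superficial layers, GCaMP6s gives large signals, and each cell must remain visible enough to be identified again. I would expect a modest effect on marginal responses, too small to create a large, sustained loss. Resting brightness and noise in the same recordings would reveal a serious problem.

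I also wonder about isoflurane, which dampens cortical responses. It is held at the same light level across sessions and groups, so it mainly limits how far I can extend the result to awake animals.

I expect the baseline-normalized change, compared with sham at each week, to track the true stroke effect reasonably well in direction and approximate size. It describes the forepaw responsiveness of surviving peri-infarct VIP neurons under light anaesthesia.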